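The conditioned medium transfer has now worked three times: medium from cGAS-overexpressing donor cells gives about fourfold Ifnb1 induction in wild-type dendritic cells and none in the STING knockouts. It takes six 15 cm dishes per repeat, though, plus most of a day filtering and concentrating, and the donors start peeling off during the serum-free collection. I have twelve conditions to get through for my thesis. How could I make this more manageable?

Shrink the recipient assay first. Use about 50,000 to 100,000 dendritic cells in 50 to 100 µL in 96-well plates, and scale the donors down proportionally. Test neat medium alongside a dilution series of concentrate, since fourfold induction leaves little signal to spare.

For the peeling, rinse the donors and collect in medium with 10% charcoal-stripped FBS, which can lack the ENPP1 activity that destroys cGAMP in ordinary serum. Lots may differ, so check that spiked cGAMP survives overnight without cells. Add an ENPP1 inhibitor if it doesn't, or if your donors express ENPP1.

Coat donor plates with poly-D-lysine and collect in half the usual volume per area. Spin out debris and use small spin filters in parallel, remembering that free cGAMP passes through 3 or 10 kDa concentrators.

Once you've confirmed that activity survives a thaw, bank single-use aliquots at −80°C and assay all twelve conditions together with a reference batch. Keep three independent donor preparations, and reserve the knockouts for key conditions.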